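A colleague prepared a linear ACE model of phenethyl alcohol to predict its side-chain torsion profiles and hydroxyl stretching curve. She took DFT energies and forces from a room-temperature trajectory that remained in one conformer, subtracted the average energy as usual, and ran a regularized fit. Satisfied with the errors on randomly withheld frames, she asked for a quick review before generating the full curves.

The model should be refitted with a different energy reference first. Subtracting the average looks like a harmless shift, but ACE's interaction terms go to zero for separated atoms. Her fit therefore says that loose atoms are as stable as the alcohol. With no deep binding well, it can predict falling energy across an unvisited torsional barrier, although no bond breaks. Withheld frames from the same conformer cannot reveal this.

She should calculate each element's isolated atom in its ground spin state, using her existing DFT settings, and freeze the one-body terms at those energies. Each energy target then becomes the molecular total minus the sum over its atoms. These targets must be fitted together with the forces, without recentering or a free constant. A small rise in test error is expected and is no reason to switch back.

Since the direct evidence is narrow, she should use a few DFT scans beyond the sampled range to help choose regularization, and reserve others for a final check. Barriers may still be somewhat off, and an accurate dissociation energy would need fragment data.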